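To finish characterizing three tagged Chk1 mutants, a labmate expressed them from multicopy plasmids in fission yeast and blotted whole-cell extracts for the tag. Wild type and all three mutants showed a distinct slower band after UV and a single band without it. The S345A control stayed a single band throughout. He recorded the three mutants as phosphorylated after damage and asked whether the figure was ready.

The figure is ready. Extract blots mislead when a missing shift is read as missing phosphorylation, because the modified fraction of a multicopy mutant can be too small to see. Such a mutant needs immunoprecipitation and a phospho-S345 blot before it is called negative. Here, however, every mutant under test has a clear band that appears only after damage, so there is no apparent negative to pursue. He can keep all three positive calls on the strength of the blot he already has.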